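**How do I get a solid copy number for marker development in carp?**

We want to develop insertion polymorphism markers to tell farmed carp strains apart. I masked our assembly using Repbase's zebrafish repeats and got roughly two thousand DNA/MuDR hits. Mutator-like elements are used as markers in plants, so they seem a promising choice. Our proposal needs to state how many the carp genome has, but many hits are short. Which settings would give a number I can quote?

Most people would raise the score threshold and join the fragments, then perhaps build a de novo library. The first two only change how many pieces you count, and the third may borrow its names from the same database. Your hits are called MuDR because a library header says so. Repbase's zebrafish Mutator entries have lacked support from real Mutator-like (MULE) transposases, so your whole total is in question. Releases change, so test the one you used.

1. Collect the consensus of every family behind those hits.
2. Translate each in six frames and search against reliable transposases from many MULE clades and other superfamilies, notably hAT and P. Remove the entries you are testing, or they will match themselves.
3. Fit the candidates onto a curated alignment of the DDE catalytic domain by profile alignment, for instance in MUSCLE. Spend most of your effort here, checking that all three catalytic residues and their flanking blocks fall into place. Resolve uncertain cases with a maximum-likelihood tree, omitting anything that will not align.
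4. Use structure only to corroborate. MULEs usually leave 8–11 bp target site duplications, while their terminal inverted repeats may be missing or hundreds of bases long. A zinc finger is not diagnostic.
5. Keep a family without a transposase as unconfirmed unless it shares termini and target site duplications with a validated one.
6. Query the carp assembly by tBLASTn, with one transposase per known clade, to catch what a zebrafish library misses. Put the finds through the same tests.
7. Quote insertions from validated families, and give the others separately. If none survive, state "none confirmed" and put the raw number in a note.

As a control, make sure that divergent, established MULEs left out of your references are accepted. Even then, failure does not prove that carp has none. Unconfirmed repeats can still make useful markers if they vary between strains.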